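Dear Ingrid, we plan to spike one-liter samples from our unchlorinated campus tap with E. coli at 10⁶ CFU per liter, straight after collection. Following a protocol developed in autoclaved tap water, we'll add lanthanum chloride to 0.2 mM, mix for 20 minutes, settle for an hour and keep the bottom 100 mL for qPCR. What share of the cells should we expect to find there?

Most people would ask about chlorine damaging the spike, but your supply has none. I'd look instead at the fact that the method was developed in a treated version of the material you'll use. A treatment applied for sterility can also change chemistry, so a method may depend on it without anyone realising.

Here the treatment is autoclaving, and it is known to matter. In fresh tap water, lanthanum alone can leave just a tenth of the cells, or fewer, in the bottom tenth of the bottle. You might get no enrichment while believing that you had nearly tenfold. Too little alkalinity is probably responsible, though adjusting pH between 7 and 9 doesn't help.

Dissolve 1.68 g of sodium bicarbonate in each liter, giving 20 mM, before adding the lanthanum. For E. coli at your spike level, you can then hope for roughly 55 to 95% capture, although the evidence is limited and some species do much worse. Confirm it in your fresh water by measuring target DNA in both the homogenized floc phase and the supernatant. Multiply each concentration by its volume, and aim for over 60% of the total in the flocs.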